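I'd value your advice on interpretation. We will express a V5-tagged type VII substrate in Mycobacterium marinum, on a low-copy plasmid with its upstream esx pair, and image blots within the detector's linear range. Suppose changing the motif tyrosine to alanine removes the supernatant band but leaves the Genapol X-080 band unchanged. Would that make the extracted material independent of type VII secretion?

Equal bands usually raise fears of saturation, but your linear imaging answers that.

What concerns me is treating one altered residue as loss of a whole pathway. A mutation can remove one ability and spare another. The immune chaperone TAPBPR, mutated so that it cannot bind its folded partner, still helps that partner reach the surface when overexpressed, probably by acting earlier.

Your mutant might likewise still use the pathway, and you would wrongly declare independence. Motif mutation can block release yet spare Genapol extractability, an unexplained behaviour documented for one substrate.

Delete the plasmid's two esx genes instead, preserving the promoter, ribosome-binding site and tagged substrate. If cells still make the protein but both supernatant and extract are empty, that supports pair-dependent export. If the extract band stays, test a mutant of the responsible secretion system before claiming independence.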